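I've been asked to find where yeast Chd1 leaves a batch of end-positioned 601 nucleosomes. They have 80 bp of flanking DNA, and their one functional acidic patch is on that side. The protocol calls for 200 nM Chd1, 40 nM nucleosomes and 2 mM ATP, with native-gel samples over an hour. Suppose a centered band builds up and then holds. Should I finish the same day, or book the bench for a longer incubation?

When would I distrust a centered band? With limiting ACF, this very patch arrangement can center early and move toward an end only overnight or over days, since scarce enzyme draws out intermediates. Human SNF2h in excess also takes these particles through the center and onward. So the substrate deserves a moment's thought.

But my enzyme is Chd1, at five times the nucleosome concentration. Excess yeast Chd1 centers these asymmetric nucleosomes, and an ordinary time course is appropriate for it. I have no shortage of enzyme to stretch the reaction over days, and a longer incubation would mostly give the samples time to age.

I'll take a zero point and several aliquots across the hour, quench them, and run them beside the usual no-ATP and wild-type controls. Then I'll plot the centered band as a fraction of the nucleosome signal in each lane. If it rises and holds while the controls behave, I'll report that Chd1 centers this batch and finish the same day.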